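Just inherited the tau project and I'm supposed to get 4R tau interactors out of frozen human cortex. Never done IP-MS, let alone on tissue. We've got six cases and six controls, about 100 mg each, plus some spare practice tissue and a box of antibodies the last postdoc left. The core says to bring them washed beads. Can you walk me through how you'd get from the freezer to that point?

Start by finding an antibody that really captures 4R tau, using only practice tissue. Pan-tau clones such as Tau-5 and HT7 also capture 3R, so check the datasheets, then test candidates against recombinant 3R and 4R tau spiked separately into tau-free lysate. Next, try them on cortex, blotting input, unbound and eluate for both isoforms. Some 3R may copurify in mixed aggregates, and deamidation in diseased tissue can weaken RD4 binding. If none passes, buy another or settle for a total tau interactome.

For each IP, crosslink about 5 µg of antibody to 50 µL of magnetic protein G beads with BS3 (protein A also suits rabbit antibodies), and check that it still binds. Prepare matched IgG beads too.

Following your human tissue safety rules, cut grey matter on dry ice and Dounce it in 1 mL per 100 mg of cold 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with protease and phosphatase inhibitors. Leave it on ice for 20 minutes, spin at 16,000 g for 15 minutes at 4°C and run a BCA assay, expecting a few milligrams. Freeze the pellet, since much of the aggregated tau stays there and would need a separate sarkosyl preparation.

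Save 5% as input, then rotate 1 mg of fresh lysate with tau beads and 1 mg with IgG beads for two to four hours at 4°C. Wash three times with 1 mL of lysis buffer and three times with detergent-free buffer, moving to a fresh low-bind tube for the last wash. Keep a tenth for blotting, and agree the final buffer and whether to freeze the beads with the core.

Send a practice pair through MS first, looking for tau near the top and well above IgG. If recovery is poor, try more antibody or overnight binding. Then process the twelve in batches balanced for diagnosis and postmortem interval, and compare partners relative to recovered tau.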